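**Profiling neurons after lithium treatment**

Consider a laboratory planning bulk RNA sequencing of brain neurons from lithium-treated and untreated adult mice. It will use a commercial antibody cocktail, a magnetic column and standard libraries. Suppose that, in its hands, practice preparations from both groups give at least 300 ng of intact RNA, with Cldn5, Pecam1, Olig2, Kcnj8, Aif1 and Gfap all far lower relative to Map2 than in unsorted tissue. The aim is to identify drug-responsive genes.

A bulk expression profile combines RNA from every cell collected. Endothelial cells or oligodendrocytes that escape magnetic depletion can therefore masquerade as neuronal changes. Because laboratories differ in how many escape, each should check its own markers and yield. Extra beads are for fractions in which those markers persist, and low-input libraries are for yields below about 100 ng.

Here the practice preparations already answer both questions, since every non-neuronal marker falls steeply and RNA is plentiful. The laboratory should proceed with the unmodified cocktail and standard libraries.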